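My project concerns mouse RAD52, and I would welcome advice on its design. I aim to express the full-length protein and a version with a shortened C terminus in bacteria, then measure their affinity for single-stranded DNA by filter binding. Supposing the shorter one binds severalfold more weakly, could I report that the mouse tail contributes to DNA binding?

The counts on a filter add up the DNA captured by every kind of assembly in your sample, so a changed mixture can look like a changed affinity. Human RAD52 can form open and closed rings that are indistinguishable on denaturing gels. For the untagged human protein made in bacteria, closed rings can be roughly tenfold poorer binders, and C-terminal deletions can make them more abundant. The picture varies across labs, with some preparations showing just closed rings. For mouse protein, treat this as a reason to look.

Try both constructs on high-resolution cation exchange, starting with 25 mM HEPES pH 7.0, reductant and 0.2–0.6 M NaCl. Obtain electron microscopy class averages for every peak, even a lone one, since human elution positions may not carry over. Should two forms turn up, record their proportions, gel-filter them separately and measure binding for each. If both constructs have the same single form, your direct comparison stands.

Report a contribution from the tail only if the shortened protein binds more weakly than full-length protein of the same form.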